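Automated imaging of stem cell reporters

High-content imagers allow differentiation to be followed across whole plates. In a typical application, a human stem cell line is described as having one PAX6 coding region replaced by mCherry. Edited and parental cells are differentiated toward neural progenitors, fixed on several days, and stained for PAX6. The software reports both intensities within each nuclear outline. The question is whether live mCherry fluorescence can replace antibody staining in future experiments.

Establish whether the PAX6 antibody binds the reporter itself before trusting any correlation. An intended replacement can leave native codons in frame with mCherry. If the resulting fragment is recognized, the channels will agree even in cells making no native PAX6. The frequency of such fusions is unknown, so each line needs checking.

1. Inspect single confocal planes of edited and parental cells, since nuclear measurements discard the best clue. PAX6 staining that follows mCherry into the cytoplasm suggests reporter detection. Increase the gain as well, because thresholds suited to a bright fusion can miss dim native staining and inflate coverage.

2. Amplify the genomic junction using primers in the 5′ untranslated region and mCherry. Sequence and translate the product, and compare retained residues with the immunogen. If the reporter has no epitopes and staining matches the parental pattern, ordinary co-staining is sufficient.

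3. Express any fusion in PAX6-negative cells and apply the antibody. Staining that follows the fusion demonstrates recognition. Plain mCherry controls for bleed-through, while omitting any anti-mCherry antibody tests for secondary cross-reactivity.

4. If recognition occurs, set the overlap aside. Choose an independent progenitor marker, such as SOX1. Measure it with PAX6 in parental cultures and with mCherry in edited cultures at matching stages.

5. Taking X as PAX6 or mCherry, calculate composition as N(X+ and SOX1+)/N(X+) and coverage as N(X+ and SOX1+)/N(SOX1+), where N is a cell count. Compare both between lines over a period when native expression changes, such as neural induction. A faithful reporter should reproduce the change.

Matching fractions indicate that the line can be useful despite the fusion, although they establish agreement only between populations. Claims about single cells require an antibody against a PAX6 region missing from the fusion, or in situ probes against RNA missing from the reporter transcript.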